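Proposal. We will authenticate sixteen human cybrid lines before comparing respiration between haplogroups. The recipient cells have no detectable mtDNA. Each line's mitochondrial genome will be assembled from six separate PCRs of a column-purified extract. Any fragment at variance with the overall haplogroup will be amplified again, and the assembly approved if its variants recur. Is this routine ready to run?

Review. Leftover recipient mtDNA is the customary objection, but these recipients have none detectable.

My concern is that approval of the whole rests on rechecking one separately prepared part. If the remaining parts have been exchanged, the correct one attracts the scrutiny, passes, and lets the wrong ones through.

Five products from another cybrid would set the overall haplogroup here. The sixth would recur because it is authentic, and the line's respiration would be credited to the wrong lineage. This is the less common direction of error, but your rule would approve it.

Please amend the routine before starting. A discordant fragment may be the sole product of the intended line, so recurrence does not authenticate the assembly. From the original extract, re-amplify that entire fragment with its overlaps and at least one concordant fragment at diagnostic sites. Classify them separately. Replace the discordant fragment if it changes to match the confirmed majority, and resequence the full genome if the majority changes instead.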